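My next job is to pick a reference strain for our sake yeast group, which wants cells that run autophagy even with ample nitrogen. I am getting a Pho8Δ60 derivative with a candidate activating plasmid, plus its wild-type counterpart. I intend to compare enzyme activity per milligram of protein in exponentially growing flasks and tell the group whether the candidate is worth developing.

Growing flasks alone could make me reject an active strain. Laboratory yeast carrying an Atg13-44A plasmid hardly stands out until hydroxyurea boosts its reading, leaving wild type low. I should look for that in sake yeast too.

I will put both strains, at OD600 0.3, into 200 mM hydroxyurea for four hours, with untreated and nitrogen-starved controls. Less dilution through growth is the probable reason for the boost, but drug-induced autophagy remains possible, so I won't present it as everyday flux. If the candidate alone jumps, I will recommend developing it.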